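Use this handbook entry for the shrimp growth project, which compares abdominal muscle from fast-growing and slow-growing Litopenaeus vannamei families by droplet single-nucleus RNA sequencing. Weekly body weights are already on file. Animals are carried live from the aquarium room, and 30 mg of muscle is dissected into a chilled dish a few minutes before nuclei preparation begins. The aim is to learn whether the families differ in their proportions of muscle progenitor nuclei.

1. Put the muscle in 1 mL of ice-cold standard Tween-salt-Tris buffer, keeping the usual 0.03% Tween-20. Detergent becomes a hazard in frozen hepatopancreas, where thawing has already exposed the nuclei. This muscle is tough and comes straight from a live animal, so its membranes still have to be opened.
2. Chop with spring scissors on ice for the normal five to ten minutes. Cutting gives the detergent access to the fibers and helps free their nuclei.
3. Pass the suspension through a 40 µm strainer, followed by a 20 µm strainer if fine fragments remain. Fiber debris can obstruct the chip.
4. Dilute with 3 mL of salt-Tris wash containing 40 U/mL RNase inhibitor. This slows further lysis and protects the RNA.
5. Pellet for five minutes at 500 g and 4°C, then take up the nuclei in fresh wash to remove most of the remaining detergent.
6. Stain and count an aliquot as you would for any run. Load when the nuclei are free and their outlines are unbroken. Extend the chopping only if many remain within fibers.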